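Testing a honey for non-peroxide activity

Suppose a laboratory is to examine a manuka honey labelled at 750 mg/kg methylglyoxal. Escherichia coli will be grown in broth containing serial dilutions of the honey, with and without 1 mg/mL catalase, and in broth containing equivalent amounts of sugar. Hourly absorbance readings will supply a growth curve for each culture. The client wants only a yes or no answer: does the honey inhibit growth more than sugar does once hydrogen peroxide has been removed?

The ordinary catalase test answers this question. First verify that the enzyme clears added peroxide from the honey broth. Inoculate replicates at 1,000 CFU/mL, including untreated and catalase-only cultures, and follow absorbance at 595 nm for 24 hours. Compare the time to 10% of maximal absorbance in honey plus catalase with that in the corresponding sugar control.

A complication arises when the aim is to measure peroxide's share of the activity. In broth, this dose of catalase usually relieves part of the delay produced by reagent methylglyoxal. The same relief has not been established within honey, but it could inflate a peroxide estimate, so such work calls for matched methylglyoxal controls.

Here the client asks only whether any inhibition survives. If catalase did weaken the action of methylglyoxal, the surviving inhibition would be smaller, but it would still be evidence of something other than peroxide or sugar. No additional controls are therefore needed. If honey with catalase delays growth beyond the sugar control by more than replicate scatter, or prevents growth where sugar allows it, report that non-peroxide activity is present.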